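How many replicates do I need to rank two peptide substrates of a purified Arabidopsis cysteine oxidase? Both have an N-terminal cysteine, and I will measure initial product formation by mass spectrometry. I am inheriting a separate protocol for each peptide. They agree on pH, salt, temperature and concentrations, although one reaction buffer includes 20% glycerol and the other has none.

The 20% glycerol in just one buffer matters more than the replicate count. Peptide and solvent change together, so repetition cannot tell you which produced a difference.

There is reason to care with a thiol dioxygenase. Mouse ADO oxidizes dilute cysteamine about twice as fast in 25% glycerol and about seven times as fast in 55%. That need not carry over to a plant enzyme, and even mouse ADO might get little benefit with peptides, so those numbers are no use as correction factors.

Assay each peptide in triplicate at 0%, 20% and 55% final glycerol, including whatever arrives with the enzyme. Run blanks without enzyme, and make product standards in the corresponding glycerol so that altered ionization cannot pass for altered activity. If rates climb by more than the replicate spread and you want maximum turnover, adopt the best level. Otherwise, there is no reason to add glycerol as an activator. For the ranking, put both peptides in one shared buffer and report its glycerol content.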